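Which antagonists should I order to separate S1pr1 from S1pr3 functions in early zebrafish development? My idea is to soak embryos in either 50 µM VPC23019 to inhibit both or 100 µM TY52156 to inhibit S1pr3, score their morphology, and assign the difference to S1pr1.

That subtraction relies on mammalian selectivities that can fail at these bath doses. In embryos overexpressing S1pr1, S1pr2, S1pr3a or S1pr5a, VPC23019 appears to counter all four, while TY52156 counters only S1pr1. Your difference could therefore exclude the very receptor you assign it to.

Those profiles are provisional too. Order TY52156 as your first try for S1pr1, and test 100, 30, 10 and 1 µM plus vehicle in controls and verified s1pr1 knockouts. Credit S1pr1 only if treatment matches the knockout without adding to it, and address S1pr3 genetically.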